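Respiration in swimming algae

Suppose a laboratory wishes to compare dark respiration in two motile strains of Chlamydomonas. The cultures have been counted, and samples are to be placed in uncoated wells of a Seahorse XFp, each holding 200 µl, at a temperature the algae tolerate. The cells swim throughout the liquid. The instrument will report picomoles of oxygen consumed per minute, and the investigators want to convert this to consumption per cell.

The correct denominator is the number of cells enclosed during measurement. The lowered probe forms a chamber of 2 µl, which samples one hundredth of a uniform suspension. Dividing by the whole population therefore understates respiration about a hundredfold. Instead, mix each well after the run, count a 10 µl sample, and apply this relation:

Rate per cell = measured rate / (cells per µl × 2 µl).

The same geometry means that swimmers must be loaded more heavily than attached cells. High density need not cause lasting hypoxia or make immobilization necessary, since mixing between readings can restore oxygen. Mouse sperm, for example, can be assayed at about eight million per well.

That number cannot be assumed for algae, which differ in size and oxygen demand. Run a dilution series, starting with cycles of two minutes of mixing, one of waiting and three of measurement. Select a density that reads well above the blanks, gives steady rates and allows complete oxygen recovery. Check dispersion as well, because cells gathering at the bottom inflate the calculated rate.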